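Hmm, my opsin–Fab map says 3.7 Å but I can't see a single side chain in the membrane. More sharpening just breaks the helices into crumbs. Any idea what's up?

Most likely the 3.7 Å comes mainly from the Fab, while the opsin is nearer 5–7 Å because it wobbles relative to it. Sharpening then just amplifies noise. A local resolution map will tell you quickly.

If so, run non-uniform refinement, then refine locally with a soft mask covering the opsin and Fab variable domains, keeping searches to about 5–10 degrees. Follow with classification without alignment on the opsin. Use local filtering and gentler sharpening, starting around −50 Å².

If the Fab looks poor too, check directional FSC for preferred orientation, which calls for tilted data. Also check for duplicate particles or a tight mask inflating the number.

If only the opsin stays blurred, try a stabilizing ligand or a more rigidly bound Fab.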